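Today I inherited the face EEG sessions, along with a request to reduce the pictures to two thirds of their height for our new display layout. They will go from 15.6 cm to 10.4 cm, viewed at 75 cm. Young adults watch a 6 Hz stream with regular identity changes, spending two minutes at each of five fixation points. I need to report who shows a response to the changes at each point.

I should convert the new height to visual angle first: 2 × arctan(10.4/150) is about 7.9°. That is comfortably large enough, so I can make the reduction.

Shrinking becomes costly when faces get down toward 3°. There the identity response fades until only about a seventh of adults clear threshold at all five points with recordings this long, without any assurance that fixation matters less. Detection is essentially flat from around 6.7° up to our old size of roughly 12°. Both versions lie on that plateau.

I'll keep the schedule and the routine analysis. That means picking identity-change harmonics from the group spectrum, leaving out multiples of 6 Hz, and summing their segments over pooled occipitotemporal sites. A response counts when it stands more than 1.64 SDs above the mean of about 20 nearby bins, excluding the adjacent pair and two extremes.

Some scattered misses are normal at this size. If we ever cut back to one point, just below the nasion is a fair provisional choice. I'll resize the files this afternoon.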